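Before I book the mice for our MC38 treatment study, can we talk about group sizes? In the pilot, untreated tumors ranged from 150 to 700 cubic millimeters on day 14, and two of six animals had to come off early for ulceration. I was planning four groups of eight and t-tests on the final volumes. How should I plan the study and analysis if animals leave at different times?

I'd plan on about 15 per group and analyze the whole growth curves. Final-volume t-tests discard the animals that leave early, and those losses are rarely random.

Your pilot suggests a standard deviation of roughly 0.6 in natural log volume, though six mice give a shaky estimate. For a single-day comparison with 80% power and two-sided alpha of 0.05, eight per group detects about a 60% reduction. Detecting a halving takes about 13, or 17 to 18 when correcting for three comparisons. Fifteen allows for one primary comparison and some losses, but book nearer 20 if you still expect to lose a third. If numbers are capped, drop an arm.

To reduce the spread, implant about 20% extra and randomize by size at 50 to 100 cubic millimeters, mixing treatments within cages where possible. Have one person measure, blinded, three times a week. Shallow injections encourage ulceration, so check that cells go fully subcutaneously, typically 500,000 in 100 microliters. MC38 can ulcerate regardless, so agree on size and ulceration endpoints with your vet beforehand.

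For the primary analysis, fit a mixed-effects model to log volume, with a random intercept and slope per mouse, and test the treatment-by-time interaction. Every animal then contributes until removal. Decide now how you'll handle zero volumes, allow curvature if you expect regressions, and don't carry last measurements forward. The model assumes that recorded measurements explain dropout, which may not hold for ulceration, so check it against a comparison on a prespecified day before losses usually begin.

As a secondary analysis, use Kaplan-Meier curves and a log-rank test for time to any humane endpoint. Count ulceration as an event, then repeat with it censored, since treatment itself can affect ulceration. Show individual curves and removal reasons by group.

Before booking, ask a statistician to simulate this design from your pilot's serial measurements, which may justify fewer mice.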